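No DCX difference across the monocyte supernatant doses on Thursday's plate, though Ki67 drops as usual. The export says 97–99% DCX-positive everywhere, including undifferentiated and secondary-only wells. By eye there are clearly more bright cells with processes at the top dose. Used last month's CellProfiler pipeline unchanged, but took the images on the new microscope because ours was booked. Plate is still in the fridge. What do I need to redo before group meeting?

Probably only the analysis. With secondary-only wells scoring positive, the old DCX threshold almost certainly sits below the new microscope's background, so the export can't show a dose effect.

1. Keep the plate dark and sealed in PBS. Open raw secondary-only, undifferentiated and top-dose images with identical display settings. If the controls are dim and the bright cells aren't saturated, the images are usable.
2. Confirm that the pipeline loads the right channel as DCX, since measuring DAPI would also make everything positive. Check bit depth and pixel size, which affect intensity scaling and object sizes, then inspect the outlines.
3. Reset the cutoff to around the 99th percentile of per-cell intensity in secondary-only wells and apply it to every well. Undifferentiated wells should now score low.
4. Check the Ki67 cutoff too, rerun everything, and compare with blinded hand counts from a few control and top-dose fields.
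5. Reimage only if the images are saturated or exposure varied between wells, ideally on your usual microscope. Staining is suspect only if secondary-only cells really look as bright as stained ones.

If time runs short, show matched images and hand counts of about 200 cells per condition, labelled preliminary. Include DCX cells and total nuclei per field, because reduced proliferation can raise the percentage without producing more neurons.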